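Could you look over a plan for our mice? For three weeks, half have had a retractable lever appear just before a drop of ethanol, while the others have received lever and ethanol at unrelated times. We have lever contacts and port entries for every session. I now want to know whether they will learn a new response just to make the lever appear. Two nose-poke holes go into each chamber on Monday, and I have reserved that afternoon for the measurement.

Reserve Monday through Thursday. In rats, a first test can miss conditioned reinforcement by an ethanol cue, which may surface only in certain later sessions and only in sign-trackers, the animals that engage the lever. That evidence comes from one laboratory, and others commonly detect food-cue effects in one session with no habituation described, so check the timing in your mice.

Identify sign-trackers from your contact records, remove the port, and test daily without ethanol. One hole presents the lever for 2.5 seconds after each of the first three pokes, then after every two on average. The other does nothing. Allow 30 minutes from the first active poke, or stop at 60 if none occurs.

Subtract the unpaired group's active-minus-inactive score from the paired group's. Analyze group, hole and day together, with planned, corrected comparisons that include sign-trackers against other paired mice. Inspect every day, since preference can fade again.

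Exploring new holes might hide an early preference, but this is unproven, and brief habituation would not make one afternoon dependable.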